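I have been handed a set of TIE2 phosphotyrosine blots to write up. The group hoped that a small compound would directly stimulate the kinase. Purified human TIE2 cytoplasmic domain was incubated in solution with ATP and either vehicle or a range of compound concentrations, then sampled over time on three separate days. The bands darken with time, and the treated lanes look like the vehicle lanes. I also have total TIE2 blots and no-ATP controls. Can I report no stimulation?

A band reports the average phosphorylation of all the TIE2 loaded in its lane. I therefore need to ask whether that average could conceal a local response.

In an endothelial monolayer it could. A feeble angiopoietin may switch on only the receptor at cell contacts, and the rest of the lysate pulls the signal toward baseline. With that material, I would co-stain confluent cells and compare the junctional ratio of phosphorylated to total TIE2 with vehicle before accepting a negative.

These samples, however, contain purified protein in a mixed solution. There are no junctions, and every kinase molecule has the same access to the compound. The average is exactly what I want, so ordinary band quantification will do.

1. I will confirm that the exposures are unsaturated and that solvent concentrations match across reactions.
2. I will subtract local background and divide each phosphotyrosine signal by the corresponding total TIE2 signal.
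3. I will subtract the no-ATP value, since recombinant kinase can already carry some phosphate.
4. I will plot the corrected signal against time and estimate rates from the early points. A plateau could conceal faster phosphorylation.
5. I will divide each rate by that day's vehicle rate and look for a trend with concentration.
6. I will treat the days as replicates and give confidence intervals, so that readers can see how small an effect could have escaped detection.

If the numbers agree with the appearance of the lanes, I will write that the compound did not detectably stimulate autophosphorylation of the isolated cytoplasmic domain over the tested range. I will record the protein lot and ATP concentration alongside that statement. It makes no claim about the full receptor in cells, and I need no microscopy to support it.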